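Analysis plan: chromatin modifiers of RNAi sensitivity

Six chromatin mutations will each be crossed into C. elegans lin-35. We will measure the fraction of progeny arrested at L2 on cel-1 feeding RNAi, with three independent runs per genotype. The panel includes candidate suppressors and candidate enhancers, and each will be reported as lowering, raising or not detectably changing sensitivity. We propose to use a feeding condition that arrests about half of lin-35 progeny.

The half-maximal target is appropriate. Insisting on it can waste a useful condition when enhancement is the only question, since lin-35 can sit near 5% arrest while an enhanced double reaches about half. This panel must also reveal reduced sensitivity, and a baseline near zero leaves almost no room for a decrease.

We will therefore titrate cel-1 culture against vector on a fixed schedule and select a mixture giving mid-range arrest in lin-35. Every double will be compared with its single mutants in the same run, with vector controls and two-sided tests.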